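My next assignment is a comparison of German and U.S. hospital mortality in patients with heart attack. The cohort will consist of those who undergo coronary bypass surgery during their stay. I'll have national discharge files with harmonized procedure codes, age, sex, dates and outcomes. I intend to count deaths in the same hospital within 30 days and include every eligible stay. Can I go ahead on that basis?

Dividing inpatient deaths by inpatient cases is the usual approach, and it misleads when one country omits emergency department deaths before admission. U.S. files do that, which puts Germany at a disadvantage in comparisons of all heart attacks.

My patients, however, qualify by having bypass surgery, so they are admitted by definition. Someone who dies before admission belongs to neither country's cohort. There is nothing to add back, and dropping same-day stays would only discard real surgical deaths. I'll keep every eligible stay and compare the ordinary rates, standardized for age and sex.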